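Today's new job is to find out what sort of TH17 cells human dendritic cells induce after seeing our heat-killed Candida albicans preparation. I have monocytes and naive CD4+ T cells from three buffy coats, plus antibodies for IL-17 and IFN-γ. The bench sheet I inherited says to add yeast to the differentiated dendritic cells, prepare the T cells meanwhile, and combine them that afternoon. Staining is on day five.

The same-afternoon step could decide my answer for me. After dectin-1 engagement, integrin β8 takes most of a day to peak, and TGF-β activation depends on it. With T cells added early, I might see mostly IFN-γ co-producers where a longer wait would give mostly IL-17 alone. All three donors would share that error.

I will therefore stagger stimulation so that 48 h and 3 h cultures receive T cells together, at 1:1, beside unstimulated wells. To test the cause, one extra short arm gets 20 ng/ml active TGF-β1, which should lower co-production. One extra long arm gets 5 µg/ml anti-TGF-β receptor II, which should raise it.

I also need reporter cells, because our acid-activation ELISA only reads total TGF-β. Sampling through priming and at mixing will show whether two days suits this preparation, as nobody has established an optimum.

After restimulation on day five, I will tabulate all IL-17+ cells and the proportion of them that are IFN-γ+. Each conclusion in my report will name its priming time.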